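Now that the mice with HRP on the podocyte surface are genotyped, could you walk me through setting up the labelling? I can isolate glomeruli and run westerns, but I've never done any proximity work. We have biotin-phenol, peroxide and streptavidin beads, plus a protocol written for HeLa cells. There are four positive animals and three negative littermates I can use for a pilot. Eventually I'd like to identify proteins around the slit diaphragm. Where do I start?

Start with isolated glomeruli from one positive and one negative mouse, perfused well because blood gives peroxidase background. Split each preparation with and without peroxide.

Titrate the probe, since the usual 500 µM may mainly label basement membrane, even micrometres from HRP and with clean controls. Incubate in 10, 20, 50, 100 or 500 µM biotin-phenol in cold HBSS for 30 minutes, add fresh 1 mM peroxide for one minute at room temperature, then quench and wash three times with 10 mM ascorbate, 5 mM Trolox and 10 mM azide.

Stain some with streptavidin, anti-HRP and anti-nephrin to check overlap. Heat the rest in 1% SDS, dilute to 0.2%, pull down and blot for biotin, nephrin and laminin. Only HRP plus peroxide should recover nephrin. Confocal barely separates foot processes from basement membrane, so choose a dose giving good nephrin recovery relative to laminin. If matrix dominates, try a 15-second reaction.

Use the remaining mice to optimise, ideally retitrating with membrane-impermeant BxxP, since biotin-phenol also labels the secretory pathway. Expect the whole podocyte surface, as slit specificity needs targeted HRP.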